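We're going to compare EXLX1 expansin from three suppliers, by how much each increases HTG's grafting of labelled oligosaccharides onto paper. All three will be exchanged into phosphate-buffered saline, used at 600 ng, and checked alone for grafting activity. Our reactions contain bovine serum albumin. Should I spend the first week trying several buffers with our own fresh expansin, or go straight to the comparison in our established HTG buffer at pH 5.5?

People generally worry about a contaminating enzyme in bought protein, but testing each product alone will expose that. My concern is that your buffer earned its place by making an enzyme work well, and you now want it to discriminate among that enzyme's helpers. Those are different jobs. If the help barely registers, strong and weak helpers tie, and any ranking comes from noise.

That is what to expect at pH 5.5. It is HTG's optimum, yet expansin gives no significant stimulation there, so you might buy the worst product or reject all three. The effect is greatest at pH 4.5 and moderate at 6–6.8. This is an observation with no known mechanism and little independent confirmation.

Take the week. Run your fresh expansin against saline in triplicate at pH 4.5, 5.5, 6 and 6.8, adjusting the succinate until a mock mixture, phosphate included, reaches each target. Subtract inactive-HTG blanks and pick the largest reproducible ratio with counts well clear of background. Then read the three products from a reference dose curve at that pH.

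Throughout, use albumin at 0.33 mg/ml, and repeat the winner with extra. Expansin's stimulation survives a large excess, so an advantage that vanishes would point to a nonspecific protein effect.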